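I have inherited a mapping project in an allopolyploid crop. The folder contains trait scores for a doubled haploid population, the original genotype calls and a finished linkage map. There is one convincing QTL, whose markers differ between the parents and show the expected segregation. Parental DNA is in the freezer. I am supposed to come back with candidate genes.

Normally I would compare parental alleles straight away, but that presumes each parent has the segment. A probe may read the homoeologue where its target is lost and still segregate 1:1. The finished map would hide this, since filtering removes the probes that fail.

I'll therefore arrange the original calls physically and seek a block missing from one parent and a consistent half of the progeny. I'll also sequence a parental PCR product that covers both homoeologues and includes diagnostic bases. Mixed peaks will indicate both copies, while one subgenome's bases alone will suggest loss.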